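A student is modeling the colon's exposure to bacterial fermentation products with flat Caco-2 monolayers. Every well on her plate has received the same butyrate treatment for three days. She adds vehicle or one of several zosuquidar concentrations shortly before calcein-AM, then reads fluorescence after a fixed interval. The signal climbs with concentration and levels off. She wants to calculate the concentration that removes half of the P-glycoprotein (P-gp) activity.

Calcein fluorescence records the share of incoming calcein-AM that is hydrolyzed before it can leave the cell. A simple model turns this fact into a calculation.

1. Let dye enter at rate J. Give hydrolysis, pumping, and passive escape the rate constants h, p, and d. The amount of uncleaved dye, C, changes at the rate J − (h + p + d)C.
2. At steady state, that rate is zero, so C = J/(h + p + d).
3. Calcein forms at rate hC. After a fixed time, background-corrected fluorescence is therefore F = Kh/(h + p + d), where K includes dye entry, time, cell number, and detector gain.
4. Complete inhibition gives Fmax = Kh/(h + d). Dividing by the vehicle signal, F0, gives Fmax/F0 = 1 + p/(h + d).

A larger h raises brightness and shrinks this ratio, just as a smaller p does. This matters when comparing germ-free and colonized intestine, because colonization can induce carboxylesterases strongly enough that brightness might rise alongside P-gp. Apical-in colonoids also keep exported substrate in their lumen, so their brightness cannot establish the sign of a pumping difference.

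The student's wells all had the same butyrate exposure, so any enzyme induction is common to them. The inhibitor exposure is brief, and the monolayers export into the medium. She can treat h, d, and K as constant and continue as usual.

5. Taking reciprocals gives 1/F = (h + d)/(Kh) + p/(Kh), which is linear in p.
6. Taking the plateau as complete inhibition, the fraction of pumping that remains is (1/F − 1/Fmax)/(1/F0 − 1/Fmax).
7. She plots this fraction against log concentration, fits a curve, and reads off the concentration at 0.5.

On her plate, brighter wells do mean less efflux, and this value estimates half inhibition under her assay conditions.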